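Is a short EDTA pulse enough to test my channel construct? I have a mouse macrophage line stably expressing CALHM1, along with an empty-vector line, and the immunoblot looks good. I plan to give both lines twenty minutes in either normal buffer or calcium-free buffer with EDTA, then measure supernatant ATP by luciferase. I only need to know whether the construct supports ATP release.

Yes, go ahead. A short pulse misleads when the channel is CALHM6, which probably remains intracellular until recruited. For that protein, you would collect for three hours in normal medium with poly(I:C), LPS and 1 mM ARL 67156. Although your cells are macrophages, your construct is CALHM1, which reaches the surface and opens when external calcium falls. Calculate the EDTA-induced ATP increase in each line and subtract the empty-vector increase from the CALHM1 increase. Match your standards to each buffer, and check LDH so that leakage is not mistaken for release.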